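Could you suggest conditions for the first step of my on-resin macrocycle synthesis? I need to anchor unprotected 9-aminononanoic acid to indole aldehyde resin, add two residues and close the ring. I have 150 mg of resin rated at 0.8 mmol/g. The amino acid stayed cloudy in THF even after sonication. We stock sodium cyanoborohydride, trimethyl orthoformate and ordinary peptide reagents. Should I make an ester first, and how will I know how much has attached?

Skip the ester and use 3:2 acetic acid/methanol, but get some beaded 3 Å molecular sieves. Even in this acid, they should load around three times as much as your orthoformate. Support for that factor is limited, so compare them if you can spare resin.

On day one, dissolve 2.4 mmol of amino acid in 7.5 mL of glacial acetic acid. Pour it onto your resin plus 5 g of sieves in 5 mL of anhydrous methanol. Shake the tube on its side at 37 °C for 18 hours.

On day two, decant the suspension and use its supernatant to flush remaining resin from the sieves. Stir the sieve-free mixture with 3.6 mmol of cyanoborohydride in 2.5 mL of anhydrous methanol for 18 hours at room temperature. Keep it vented in a hood for hydrogen and HCN, and dispose of liquids as cyanide waste.

Afterward, rinse off the dust with methanol, dry, and install Fmoc followed by trityl. Deprotect a weighed sample with piperidine. Your mmol/g equals absorbance (301 nm, 1 cm) × mL × dilution / (7.8 × mg).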